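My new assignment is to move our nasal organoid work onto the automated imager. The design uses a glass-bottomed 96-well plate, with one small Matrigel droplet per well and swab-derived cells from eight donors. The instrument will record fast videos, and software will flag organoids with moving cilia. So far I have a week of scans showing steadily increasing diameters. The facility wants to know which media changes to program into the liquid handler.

Diameter will not tell me when these are ready. Most nasal organoids stay solid while expanding, which probably leaves their inward-facing cilia no room. If I program the immediate switch used for hollow lung organoids, the software may have little motion to find. The lumens need opening first.

After about ten days of expansion, the robot should dispense Advanced DMEM/F-12 containing just HEPES, GlutaMAX and penicillin/streptomycin, each stock at 1%, on days 0 and 2. That reservoir gets no growth factors, DAPT or other inhibitors. Scans on days 0 and 4 should show the hollow fraction and lumen size rising.

From day 4, it should deliver complete PneumaCult-ALI (supplements, heparin and hydrocortisone included) with 10 µM DAPT on alternate days. I will record six to ten days later, keep every organoid in the denominator, and stain for acetylated tubulin afterward.

Laboratories have had mixed results with this, so my first plate will include directly switched wells for each donor. Their beating fractions will show whether the extra step earns its place.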